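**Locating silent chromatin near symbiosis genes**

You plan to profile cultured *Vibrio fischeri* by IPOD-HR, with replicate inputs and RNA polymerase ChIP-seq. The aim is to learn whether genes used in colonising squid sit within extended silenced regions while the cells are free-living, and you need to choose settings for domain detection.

**Risk:** Searching only for enrichment could overlook your targets. In a strain of the related *V. cholerae*, some quiet, AT-rich regions overlapping H-NS sites give sustained negative signal. That makes *V. fischeri* worth checking.

**Action:** Call positive and negative domains separately, even if some silent loci score positive. Plot every replicate before polymerase subtraction, alongside input and polymerase tracks. Require negative domains to show consistent depletion, good input depth and low polymerase, and infer no binding from those that fail. Shortlist symbiosis genes in passing domains together with those in quiet positive domains.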